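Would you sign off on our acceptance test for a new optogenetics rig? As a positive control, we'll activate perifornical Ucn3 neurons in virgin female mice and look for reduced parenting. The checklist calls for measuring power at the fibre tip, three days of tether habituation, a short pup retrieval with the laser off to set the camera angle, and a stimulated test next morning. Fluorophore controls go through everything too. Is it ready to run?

One of your preparatory steps lets the subjects perform the behaviour you later want to block. An animal can learn from a setup run as readily as from a recorded trial, and what it has learned may be harder to suppress. Here that step is the camera check. It could leave both groups retrieving well next morning, and you would fail a working rig. Your controls can't reveal this, since they are supposed to retrieve anyway.

Virgin females that first meet pups without stimulation can remain parental when the Ucn3 neurons are subsequently activated. One encounter can suffice, probably through learning, although the supporting evidence is modest. So the checklist needs changing.

Set the camera with a pup-sized object, and keep the test females pup-naive. Retain the power measurement and tether habituation. Replace the single stimulated test with three daily sessions, ON, OFF and ON, identical for controls, and allow about fifteen animals per group. Each session should last five minutes from first snout contact, stopping at once if a pup is bitten. Don't judge the rig on day one. Make your criterion a group-by-session interaction, with controls improving and opsin females falling behind mainly during the second ON session.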